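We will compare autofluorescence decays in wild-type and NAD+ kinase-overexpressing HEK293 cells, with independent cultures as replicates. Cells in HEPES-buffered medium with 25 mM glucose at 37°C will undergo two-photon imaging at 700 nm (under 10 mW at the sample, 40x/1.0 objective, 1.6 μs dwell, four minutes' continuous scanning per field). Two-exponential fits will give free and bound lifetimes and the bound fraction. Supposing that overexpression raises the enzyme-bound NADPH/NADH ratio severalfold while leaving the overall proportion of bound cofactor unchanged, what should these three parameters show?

I start from the fact that NADH and NADPH have essentially identical spectra and similar free lifetimes, whereas enzyme-bound NADPH generally decays more slowly than bound NADH. A two-exponential fit pools both bound species into its long component, so changing their proportions should move that lifetime.

Could four minutes of scanning damage the cells enough to distort this? Damage would have to shift the bound lifetime by several tenths of a nanosecond, or affect the lines very differently. Under 10 mW with a 1.6 μs dwell is a gentle, ordinary regime for this measurement, and minutes of accumulation are normal for collecting enough photons. Both lines also receive the same exposure in buffered, glucose-rich medium. I would expect any effect to be small, and comparing the first and last minute's counts and decays would readily confirm that.

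So I expect overexpression to lengthen the bound lifetime clearly, roughly from 2.5–3 ns to 3.5 ns or somewhat more, depending on the starting ratio. The free lifetime should stay near 0.4 ns. The bound fraction should remain essentially unchanged, provided it is reported as the fitted amplitude fraction, since the bound component's share of photons will rise with its lifetime.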